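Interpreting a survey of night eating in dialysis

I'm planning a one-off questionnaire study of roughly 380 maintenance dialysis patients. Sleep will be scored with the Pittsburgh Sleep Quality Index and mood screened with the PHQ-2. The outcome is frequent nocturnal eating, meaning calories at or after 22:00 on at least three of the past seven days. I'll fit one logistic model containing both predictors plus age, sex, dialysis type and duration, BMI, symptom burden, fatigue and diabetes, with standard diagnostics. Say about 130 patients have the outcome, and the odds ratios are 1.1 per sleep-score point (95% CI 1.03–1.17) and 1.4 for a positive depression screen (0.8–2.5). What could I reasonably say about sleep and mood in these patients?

I'll first see whether the data can carry the model. About 130 events for ten or so coefficients gives roughly 13 events each, so serious overfitting is unlikely. The outcome occurs in 34% of patients, which leaves plenty in both groups, although it means odds ratios will overstate prevalence ratios.

Next I want the two effects on comparable scales, because 1.1 looks smaller than 1.4. Sleep scores run from 0 to 21, with a standard deviation of perhaps four points. Four points gives an odds ratio near 1.5, with an interval of roughly 1.1 to 1.9. Starting from 34%, that means a rise to about 43%. The depression estimate is similar in size but less precise. If roughly a fifth screen positive, I have only about 75 such patients, and the reported interval implies that an odds ratio of around 2.3 would be needed for 80% power. A moderate association could easily be missed. Adjusting for sleep and fatigue, which overlap with depression, also narrows the question to what mood adds beyond them.

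I also wonder whether eating after 22:00 partly reflects simply being awake, or having a late dinner after evening dialysis. Wakefulness could well contribute, but that would be an explanation for the association and would leave it intact. Dialysis shift would have to be strongly related to both sleep and eating to account for it all, and nothing given suggests that.

I would report that poorer sleep is associated with frequent nocturnal eating after adjustment, at about 10% higher odds per point. The depression result is inconclusive, being compatible with anything from 20% lower odds to 2.5 times the odds. I could not say that mood is irrelevant or that sleep matters more. Nor does this one-off survey establish which causes which, or diagnose night eating syndrome.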